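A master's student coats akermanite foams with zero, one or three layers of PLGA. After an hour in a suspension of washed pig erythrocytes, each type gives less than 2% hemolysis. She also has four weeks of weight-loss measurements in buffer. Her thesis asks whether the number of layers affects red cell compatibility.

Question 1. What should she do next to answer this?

She should repeat the assay with both 1-hour and 24-hour tubes, report both results, and compare the foams at 24 hours. Akermanite reacts continuously with its medium, so an early match can conceal large differences in later damage. Each duration needs separate triplicates at 37 °C, with foam mass, buffer and volume fixed.

Question 2. How should she obtain the percentages?

She should incubate saline controls, water-lysed controls and cell-free foam blanks for each duration. Reusing the early controls would blame the foams for ordinary cell aging. After pelleting the cells and respinning the supernatant, she takes A as absorbance at 541 nm minus that at 700 nm, less the blank. Hemolysis is then 100 × (A_foam − A_saline)/(A_water − A_saline).

Question 3. Could her weight-loss data predict the outcome instead?

They could not, because the foam that degrades most may lyse the fewest cells. The mechanism is unconfirmed and little is known about when lysis begins, so she must measure it directly, adding 3-hour and 8-hour tubes if timing matters.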